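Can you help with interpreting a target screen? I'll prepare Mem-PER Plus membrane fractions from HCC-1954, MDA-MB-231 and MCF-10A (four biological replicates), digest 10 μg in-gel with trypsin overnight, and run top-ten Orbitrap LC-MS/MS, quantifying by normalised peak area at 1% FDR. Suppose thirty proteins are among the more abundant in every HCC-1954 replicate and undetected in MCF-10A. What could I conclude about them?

Let's start with what a peak area responds to, which is peptide ions from protein that was extracted, digested and identified. A blank in MCF-10A could mean that little protein was there, or that we lost it along the way.

Suppose the thirty were really equally abundant in both lines. Could top-ten acquisition miss them? It picks the strongest precursors, so its random omissions mostly affect weak signals. Our proteins are among the more abundant and should each offer several strong peptides. Missing all of those in four MCF-10A replicates, while finding them in every HCC-1954 replicate, is very unlikely. Sampling alone would give us patchy detection near the noise floor. We can also inspect the MCF-10A traces at the expected masses and retention times.

Could extraction hide them? We would need a nearly complete, repeatable loss of these proteins from one line under the same detergent protocol. Modest recovery differences wouldn't take a strong signal below detection, and a generally poor fraction would show up as fewer identifications and weak shared membrane proteins, such as the sodium-potassium ATPase. An individual protein might partition differently because of its location or binding partners, but that is an unlikely explanation for the whole set.

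We can therefore conclude that these thirty are strongly enriched in the HCC-1954 membrane fraction relative to MCF-10A, most probably through higher expression, and are sound candidates for follow-up. We should report them as below detection in MCF-10A, with a lower bound on the difference instead of an exact ratio. ERBB2 would be a reassuring hit, and MDA-MB-231 will tell us which are shared with a triple-negative line. Because the fraction includes internal membranes and we have only one non-tumour comparator, calling any of them an accessible, tumour-selective target would next take intact-cell staining and a wider panel of normal cells.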